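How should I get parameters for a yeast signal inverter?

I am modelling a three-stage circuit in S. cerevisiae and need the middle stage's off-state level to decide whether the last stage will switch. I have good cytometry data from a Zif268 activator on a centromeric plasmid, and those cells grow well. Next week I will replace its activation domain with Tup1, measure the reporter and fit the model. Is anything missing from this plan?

Best answer: Swapping domains on a proven activator is the usual route, but it may leave you with no cells to measure. Zif268 fused to Tup1 or the Sin3 C-terminus can prevent pickable colonies even at moderate expression, probably by silencing genes near chance matches to its nine-base site. Build that stage as TetR–Tup1 with a nuclear localisation signal, and put four tet operators in its target promoter. This represses strongly and allows normal colony growth. The growth evidence is limited, so check your plates, then fit the model to the TetR stage.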